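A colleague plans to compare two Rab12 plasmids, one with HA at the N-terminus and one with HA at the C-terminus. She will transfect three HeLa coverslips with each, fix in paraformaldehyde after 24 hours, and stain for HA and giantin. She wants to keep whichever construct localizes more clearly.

Her images will record everything the fixative traps, soluble protein included. Prepared that way, Rab12 looks diffuse with HA at either end, so she could reject both plasmids. Brief treatment with ice-cold digitonin, followed by washing and only then fixation, gives a Golgi pattern. Because this varies between labs, she should prepare each construct both ways and check giantin overlap. Where weakly expressing, directly fixed cells echo the extracted pattern, she can reasonably keep the construct. Where overlap is missing or requires extraction, she should stain endogenous Rab12 before choosing.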